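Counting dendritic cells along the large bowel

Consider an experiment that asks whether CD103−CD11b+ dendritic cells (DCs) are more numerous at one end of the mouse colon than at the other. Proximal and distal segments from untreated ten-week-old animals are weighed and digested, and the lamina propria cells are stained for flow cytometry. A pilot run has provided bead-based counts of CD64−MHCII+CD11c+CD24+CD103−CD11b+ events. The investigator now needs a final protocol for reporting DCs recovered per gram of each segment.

Taking the pilot counts at face value would overstate DC numbers and could distort the regional comparison. About 30% of the conventional colonic gate is CD14+. Some of these cells are CD26+ DCs, while the others are CD26− atypical macrophages lacking CD64, F4/80, CD88 and CX3CR1. Exclusion by CD64 retains the macrophages, and exclusion by CD14 loses a Th17-inducing DC subset. The two are separated by reading CD14 and CD26 together.

1. Add CD14 and CD26 to the panel, keeping CD14 out of the dump channel. CD88 helps remove conventional macrophages and transitioning monocytes.
2. Select live, lineage-negative CD45+MHCII+ cells, and exclude those bearing Ly6C, CD64 or CD88.
3. Gate CD11c+CD24+ cells, followed by CD103−CD11b+ cells.
4. Display CD14 against CD26. Place the boundaries using staining controls, with CD103+ DCs as the CD14−CD26+ reference and conventional macrophages as the CD14+CD26− reference.
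5. Record CD14−CD26+ events as conventional DCs, CD14+CD26+ events as colon-specific DCs, and CD14+CD26− events as atypical macrophages.
6. Multiply the parent gate count by the combined fraction in the two DC gates, then divide by tissue weight.

The fraction must be measured for each segment of each mouse, and no fixed deduction can replace it. Both CD14+ subsets are abundant distally, and the macrophages are also prominent proximally, so cut at the same landmarks every time. Label the pilot data "CD64−CD103−CD11b+ mononuclear phagocytes" and note that they probably overstate recovered DCs.

This scheme rests on one laboratory's work in adult mice at steady state. It awaits precursor tracing and is untested in inflamed or human tissue. To verify it, sort the populations. The DCs should look dendritic, phagocytose weakly and induce IL-17 in naive OT-II cells given peptide and TGFβ, whereas the macrophages should be vacuolated and ingest zymosan readily. Dependence on IRF4 or CCR2 is no test, because both CD14+ subsets require both.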